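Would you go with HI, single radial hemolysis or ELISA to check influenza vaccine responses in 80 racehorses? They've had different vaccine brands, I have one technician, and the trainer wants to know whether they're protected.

I'd use single radial hemolysis, because it has the best established link to protection in horses. Zones of about 85 mm² are associated with clinical protection and 150 mm² with protection against infection and shedding. It also needs no serial dilutions, so one technician can manage 80 horses in several days. If it isn't already running in your laboratory, send the sera out, since validation would take longer than the survey.

Use relevant H3N8 antigens, ideally Florida clades 1 and 2, with a reference antiserum and control plates without virus. Bleed on the day of the booster and two to four weeks later, and run each pair together. If you only get one sample, take it early enough before racing or travel to boost the low horses. Record the brand and last dose date, since timing can easily masquerade as a brand difference.

HI is a reasonable cheaper choice if you only need to show a fourfold rise, but titers vary more between laboratories and protective cutoffs are less secure. I'd avoid nucleoprotein ELISA here, because horses given canarypox-vectored or some subunit vaccines can be well protected yet test negative.

Give the trainer three groups: below 85, boost; 85 to 150, consider boosting before mixing; and above 150, probably well protected for now. Explain that antibodies wane over months, especially in youngsters, and that a mismatched strain requires higher levels.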